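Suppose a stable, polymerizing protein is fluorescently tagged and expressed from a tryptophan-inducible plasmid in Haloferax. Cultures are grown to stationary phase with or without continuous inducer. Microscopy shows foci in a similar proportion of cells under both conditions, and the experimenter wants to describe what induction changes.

**Do similar proportions imply similar expression?** No. Stationary cells leak, and a little protein probably makes a visible spot.

**What should be measured?** Measure spot number, size and background-subtracted intensity under shared, unsaturated settings. Expect several small spots without inducer and one about tenfold brighter with it, although this estimate rests on a single fusion.

**How can the foci be tested further?** Dilute into fresh medium and image at 0, 6, 12 and 18 hours. Uninduced spots should vanish by about 12. Lasting bright foci are probably aggregates, so lower or shorten induction.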